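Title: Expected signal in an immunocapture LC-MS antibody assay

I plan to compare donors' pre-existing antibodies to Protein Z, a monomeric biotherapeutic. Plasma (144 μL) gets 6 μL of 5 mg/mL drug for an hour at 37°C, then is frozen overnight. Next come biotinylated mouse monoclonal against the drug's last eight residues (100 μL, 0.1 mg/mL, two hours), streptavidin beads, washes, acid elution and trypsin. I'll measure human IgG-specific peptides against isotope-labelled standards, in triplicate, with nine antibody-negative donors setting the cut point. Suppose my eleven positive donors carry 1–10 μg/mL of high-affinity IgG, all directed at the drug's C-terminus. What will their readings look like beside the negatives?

The obvious expectation is that the positives will read well above the cut point. You add 30 μg of drug to roughly 0.14–1.4 μg of specific IgG, so nearly all of that antibody should be bound to drug and ready to be pulled down.

However, the capture antibody needs the same C-terminus that the donors' antibodies occupy. Monomeric Protein Z has only one, and two antibodies cannot fit on so short a stretch. Both arms of each donor IgG will hold drug by that end, leaving no site for capture. Any drug that dissociates and is captured leaves its human antibody behind. The beads will therefore collect free drug, while the human IgG washes away.

To recover those complexes, use biotinylated drug labelled away from the C-terminus or capture through a distant epitope, and confirm recovery with a C-terminus-specific positive control.

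With the present format, your eleven positives will look like the nine negatives, giving background IgG peptide signals unrelated to their antibody levels.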